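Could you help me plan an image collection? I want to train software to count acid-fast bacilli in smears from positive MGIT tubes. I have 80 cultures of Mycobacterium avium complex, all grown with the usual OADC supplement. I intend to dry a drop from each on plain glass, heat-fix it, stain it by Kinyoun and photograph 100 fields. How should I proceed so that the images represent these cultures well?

Change the fixation first. With heat alone, many bacilli rinse away, so your images would underrepresent the cultures. UV-C turns the albumin already in your broth into an effective adhesive.

Air-dry thin smears and heat them at 65°C for 2 hours. Then irradiate them, uncovered and facing up, for 10 minutes in a crosslinker at about 3.5 mW/cm², or for at least 4 hours under a closed cabinet's germicidal lamp. Stain normally, treating the slides as infectious. Before photographing everything, compare counts against a few shielded duplicates, including sparse cultures, since UV can weaken staining.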